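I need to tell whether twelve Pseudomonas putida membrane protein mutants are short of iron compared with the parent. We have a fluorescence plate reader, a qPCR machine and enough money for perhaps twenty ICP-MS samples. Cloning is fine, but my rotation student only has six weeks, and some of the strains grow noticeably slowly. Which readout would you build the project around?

I'd build it around RT-qPCR of iron-regulated genes. It reports the shortage that the cell actually senses, needs no cloning, and avoids the main trap with GFP reporters, which is that slow growers accumulate more stable protein and look induced.

Use pvdS or its P. putida equivalent pfrI, a pyoverdine synthesis gene such as pvdA, and a Fur-regulated TonB-dependent receptor. Normalize to two references, such as rpoD and gyrB, after checking that they hold steady in the slow strains. Spend week one validating primers and finding a medium iron level at which the parent is just repressed, trying 1 to 10 µM. Too much iron will hide uptake defects. The parent with roughly 250 to 500 µM dipyridyl makes a good positive control.

In weeks two to four, run all thirteen strains in biological triplicate, which is 39 RNA preps plus controls. Harvest at the same exponential OD, around 0.4, and stagger inoculations so the slow strains are ready at a sensible hour. Include the parent in every batch. Then retest hits with 50 µM added iron. I'd call a strain iron limited if at least two markers rise about threefold and iron reverses that. If iron also restores growth, the shortage probably explains the slowness.

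Alongside this, collect growth curves and pyoverdine fluorescence, with excitation near 400 nm and emission near 460 nm, comparing strains at matched OD. It is nearly free and would be my first screen if RNA work proves a bottleneck, but a mutant defective in pyoverdine export can be starved and still look dark. A promoter fusion with a constitutive second color only becomes worthwhile if you plan many more strains or conditions.

Save ICP-MS for the end, using the parent and three best hits in quadruplicate, plus four blanks. Wash pellets with EDTA and then metal-free buffer, and normalize to protein. Low total iron suggests an uptake defect, whereas normal iron with induced markers suggests that it is present but unavailable.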